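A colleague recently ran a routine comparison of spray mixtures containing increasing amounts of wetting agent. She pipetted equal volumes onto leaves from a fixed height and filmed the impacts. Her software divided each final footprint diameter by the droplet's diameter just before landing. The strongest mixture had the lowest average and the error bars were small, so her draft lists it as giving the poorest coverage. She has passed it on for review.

These ratios do not yet support that conclusion. Concentrated wetting agent may make pipetted droplets more prone to carrying bubbles, which increase the denominator while adding no liquid. The last-placed mixture could have the largest footprints, however small the error bars.

She should measure settled areas at a common time and reorder the mixtures on those. Any reference diameter should come from the dispensed volume, as (6V/π)^(1/3). Support for this explanation is only qualitative, so she should also look for bubbles and see whether airborne diameter climbs with concentration.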